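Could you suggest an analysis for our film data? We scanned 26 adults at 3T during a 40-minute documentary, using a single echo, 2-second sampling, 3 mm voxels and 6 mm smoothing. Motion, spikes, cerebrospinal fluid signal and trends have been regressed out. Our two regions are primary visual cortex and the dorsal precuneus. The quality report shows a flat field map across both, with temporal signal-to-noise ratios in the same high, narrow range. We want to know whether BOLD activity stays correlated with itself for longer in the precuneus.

A direct comparison of decay times will answer this. The case that needs more work is tissue near steep field gradients, such as ventromedial prefrontal cortex above the sinuses. In smoothed data, voxels there with a low temporal signal-to-noise ratio (tSNR) can look slow, possibly because movement, breathing and drift add slow noise. Labs disagree about that effect, so anyone working there should plot decay time against tSNR. Your regions have a flat field and equally strong signal, so there is no dropout to adjust for.

1. Compute the autocorrelation of each voxel's denoised series out to 100 seconds, which is 50 lags in your data. Go further if the curves are still falling.
2. For each participant, take the median across each region's voxels at every lag. This keeps a few odd voxels from shaping the curve.
3. Fit A(t) = a·exp(−bt) + c to each regional curve, and inspect the fits.
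4. Calculate when the fitted curve reaches 0.1, which is ln[a/(0.1 − c)]/b. Fits with c ≥ 0.1 never get there, so flag them and report how many each region has.
5. Subtract each participant's visual decay time from their precuneus decay time. Report the mean difference with a confidence interval and a paired test.
6. Repeat with thresholds such as 0.15 and 0.2 to see whether the ordering depends on your cutoff.

If the precuneus is consistently slower, report that it has the longer BOLD timescale during this film. Give your acquisition, smoothing and filtering settings alongside the result, since values in seconds carry over between datasets less well than the order of regions does.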